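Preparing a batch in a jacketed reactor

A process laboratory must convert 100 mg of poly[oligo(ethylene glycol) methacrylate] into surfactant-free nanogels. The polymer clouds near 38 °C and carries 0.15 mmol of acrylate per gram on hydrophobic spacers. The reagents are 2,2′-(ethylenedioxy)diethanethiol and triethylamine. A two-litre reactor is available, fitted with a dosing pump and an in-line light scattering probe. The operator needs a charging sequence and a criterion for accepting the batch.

The natural first attempt is to charge everything in cold water, heat the jacket and accept the batch when the probe reports small particles. Such a batch may dissolve as the reactor cools. Thermal collapse produces particles even without crosslinking, and chains collapsing from water are thought to leave most of the small reagents behind. The remedy is to deliver polymer, dithiol and amine in a single tetrahydrofuran (THF) feed, so that they precipitate together. Dosing dithiol afterwards is untested and should not be relied on.

1. Verify the acrylate content by NMR. Calculate moles of dithiol as 0.5 × polymer mass × moles of acrylate per gram. This batch requires 7.5 µmol, or 1.37 mg.
2. Charge 600 mL of deionized water and heat it to 70 °C. Omit salts, which at physiological strength give much larger particles.
3. Vent the reactor within a fume hood and exclude ignition sources. THF is flammable and boils at 66 °C.
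4. Dissolve the polymer in 200 mL of THF. Add 1.37 mL of a 1 mg/mL solution of dithiol in THF, followed by catalytic triethylamine.
5. Begin dropwise dosing at once, through THF-resistant tubing and with vigorous agitation. A feed left standing may react prematurely.
6. Hold at 70 °C for two hours. Allow roughly an hour for solvent evaporation, and possibly longer at this volume.
7. Log size and intensity while hot, well below the cloud point, and after reheating.

Accept the batch if its particles swell and contract reversibly. A fall in scattering to near background calls for a fresh acrylate determination and revised dithiol and catalyst charges. Where available, cryogenic electron microscopy will distinguish single particles from clusters.

These conditions are starting values established for only one copolymer, and the proposed partitioning has not been measured. Confirm survival on cooling with a small portion before committing all the material.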